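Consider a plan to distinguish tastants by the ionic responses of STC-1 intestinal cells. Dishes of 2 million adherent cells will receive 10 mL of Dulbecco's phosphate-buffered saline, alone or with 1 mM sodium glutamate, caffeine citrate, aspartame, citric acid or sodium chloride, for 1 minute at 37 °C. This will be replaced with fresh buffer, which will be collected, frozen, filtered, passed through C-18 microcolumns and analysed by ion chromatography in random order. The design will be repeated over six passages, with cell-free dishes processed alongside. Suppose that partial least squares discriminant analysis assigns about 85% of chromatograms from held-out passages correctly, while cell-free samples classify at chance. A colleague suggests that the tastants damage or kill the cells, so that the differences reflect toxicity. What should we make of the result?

Let's start with the insult the cells actually receive, which is 1 mM tastant for one minute. Sodium chloride and glutamate add under 1% to the osmolarity, and neither aspartame nor caffeine is acutely lethal at this dose. Citric acid is the strongest candidate, but it supplies at most 3 mM of protons against roughly 10 mM phosphate, lowering the pH only to about 6.8. Citrate also binds some calcium, but a minute of that should do little harm.

Now we can size the signal that damage would give. Two million cells occupy roughly 3 µL and hold about 0.4 µmol of potassium. Complete lysis into 10 mL would add 40 µM against about 4 mM in the buffer, or 1%. For toxicity to explain 85% accuracy, several tastants would need to cause substantial, reproducibly different injuries within a minute, which is implausible. That arithmetic also suggests the useful signal lies in minor ions rather than bulk sodium or potassium.

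Could we be detecting leftover tastant? A residual film of roughly 50 µL would give 5 µM, but cell-free dishes retain a similar film and classify at chance. The cells' few microlitres add comparatively little capacity.

We should therefore accept the result as reproducible, cell-dependent discrimination of the treatments, well above the roughly 17% expected by chance for six classes. Toxicity is an unlikely explanation. The result does not by itself identify taste receptors as the mechanism, since transport and metabolism can also shape the cells' ionic responses.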